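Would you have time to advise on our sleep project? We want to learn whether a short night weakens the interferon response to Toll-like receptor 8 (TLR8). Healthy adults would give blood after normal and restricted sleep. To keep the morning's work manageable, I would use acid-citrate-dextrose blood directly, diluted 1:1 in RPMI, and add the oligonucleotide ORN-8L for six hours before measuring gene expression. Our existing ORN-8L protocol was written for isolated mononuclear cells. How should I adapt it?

The usual move is to transfer the isolated-cell dose straight into blood, but the response does not reliably transfer with it. ORN-8L gives an interferon signature in mononuclear cells, yet six hours in healthy adult blood prepared your way yields chiefly IL-1/NF-κB inflammatory genes without that signature. You could have nothing for sleep loss to weaken. Findings vary from lab to lab, so test this before anyone loses sleep.

1. Obtain blood and matched mononuclear cells from two or three healthy people.
2. Give each preparation three ORN-8L doses, a medium-only well and a well of R848, a small-molecule TLR7/8 agonist.
3. Run quantitative PCR at six hours for IFIT1 and MX1, with IL1B as a separate inflammatory readout. Count a twofold rise over that donor's medium well as positive.

R848 must raise the interferon genes in blood, or the assay needs repair. If ORN-8L also does, keep a dose that worked. If ORN-8L fails in both preparations, examine the reagent, dose and delivery. If it works only in isolated cells, make those your first choice for the sleep visits.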